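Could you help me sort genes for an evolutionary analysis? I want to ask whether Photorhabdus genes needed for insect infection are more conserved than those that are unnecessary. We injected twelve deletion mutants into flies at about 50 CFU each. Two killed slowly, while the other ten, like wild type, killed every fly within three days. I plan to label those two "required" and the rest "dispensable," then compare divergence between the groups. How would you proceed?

Wild type left no survivors, so your "dispensable" group may contain contributing genes whose loss is masked by an overwhelming dose. The two slow mutants only establish that large defects are visible.

Settle the labels before comparing conservation. Reduce the wild-type inoculum in threefold steps to reach 90–95% mortality. Retest all strains at that dose and triple it, using plate-matched inocula and over 50 flies per group, and score until deaths stop. Run log-rank tests against concurrent wild type and repeat independently. Then compare divergence among genes whose deletion attenuates at both doses, only the lower, or neither.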